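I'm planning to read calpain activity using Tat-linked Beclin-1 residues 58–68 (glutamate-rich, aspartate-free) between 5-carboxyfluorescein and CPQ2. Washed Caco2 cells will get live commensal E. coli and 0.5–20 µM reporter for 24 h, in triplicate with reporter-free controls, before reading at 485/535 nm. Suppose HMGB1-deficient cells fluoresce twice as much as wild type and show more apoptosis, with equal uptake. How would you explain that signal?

Quenched peptide assays were developed with purified enzymes in buffer, where only one protease can separate dye from quencher and the dye's brightness is constant. An infected, dying monolayer guarantees neither, so the question is whether either departure could create a twofold difference between genotypes.

The obvious competing enzymes are caspases, because the brighter cells are also more apoptotic. Caspases strongly favour aspartate, however, and this segment has none. They can cut after glutamate, but generally do so less efficiently and need a favourable surrounding sequence, so they are unlikely to supply half the signal in the deficient cells. Proteasomal and lysosomal enzymes could contribute over 24 hours, although they would need to be substantially more active in the deficient cells to explain the difference. Calpain has the more direct connection, since HMGB1 restrains calpain-mediated cleavage of Beclin-1 and ATG5.

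The bacteria are another possible source of cleavage. E. coli OmpT cuts between basic residues such as those in Tat, which would produce light if Tat lies between dye and quencher. Bacteria also acidify the medium, dimming fluorescein. Both genotypes receive the same inoculum, so shared cleavage would tend to shrink the ratio and shared dimming would largely cancel. These effects could distort the size of the difference, but are less likely to generate it. Equal uptake excludes a simple loading explanation.

The likeliest explanation is therefore greater calpain-mediated cleavage of the reporter when HMGB1 is absent, separating carboxyfluorescein from CPQ2. Corresponding cleavage of endogenous Beclin-1 and ATG5 would shift the cells from protective autophagy towards apoptosis. The twofold signal reflects accumulated product and need not mean twice as much calpain or exactly twice the activity. Loss of the excess with a calpain inhibitor or knockdown, but not with caspase inhibition, would confirm the assignment, while bacteria-plus-reporter wells would establish the background.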